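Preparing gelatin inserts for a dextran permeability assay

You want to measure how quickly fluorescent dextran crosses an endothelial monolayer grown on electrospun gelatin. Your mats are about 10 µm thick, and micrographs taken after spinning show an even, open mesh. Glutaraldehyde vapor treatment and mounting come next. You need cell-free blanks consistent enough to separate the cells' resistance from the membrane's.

A useful blank depends on the pores surviving crosslinking. Glutaraldehyde vapor is humid and can fuse bare gelatin, even in a frame, so the membrane itself may limit transport.

Remake the mats by spinning about 175 µm of polyvinylpyrrolidone (PVP) fibers, then the gelatin directly on top. Store them desiccated. In a fume hood, enclose the stack over 25% glutaraldehyde for 90 minutes at room temperature. The PVP collapses into a film, apparently absorbing moisture while the gelatin stays fibrous. This film is expected and remains soluble.

Clamp the stack dry, gelatin toward the cells, and immerse it to dissolve the PVP. Quench in 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in medium.

The size of the benefit is unknown, so include unbacked gelatin and compare about 100 fiber diameters before and after crosslinking. Once microscopy confirms open pores, run identically prepared blanks and calculate permeability from 1/P(cells) = 1/P(total) − 1/P(blank).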